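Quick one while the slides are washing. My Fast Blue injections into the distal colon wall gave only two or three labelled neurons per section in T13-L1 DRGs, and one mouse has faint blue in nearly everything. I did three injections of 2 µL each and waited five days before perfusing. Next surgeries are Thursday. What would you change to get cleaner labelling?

I'd inject smaller volumes at more sites and wait longer. Faint blue nearly everywhere suggests leakage and systemic spread, and 2 µL is a lot for mouse colon wall to hold, so escaped dye could explain the sparse labelling too.

On Thursday, try five or six injections of about 0.5 µL of 2% Fast Blue, using a bevelled glass pipette or a 33 to 34 gauge needle. Tunnel 2 to 3 mm just beneath the serosa, inject slowly and look for a bleb that stays put. No bleb usually means you're in the lumen. Wait 30 to 60 seconds before withdrawing, swab each site and rinse with saline, keeping gauze around the colon. Allow seven to ten days, since five is on the short side.

Colonic afferents are only a few percent of these ganglia, so even good labelling will look sparse. Check L6-S1 from the same mice if you have them. Good labelling there suggests your sites favoured the pelvic supply, so spread them further proximally. For the blue mouse, look at a cervical DRG. Labelling there means systemic spread and I'd exclude it, provided an uninjected section doesn't show the same glow.

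At dissection, check that the dye is confined to the colon wall. If leakage persists, switch to 0.5% fluorescent cholera toxin B, which spreads less.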